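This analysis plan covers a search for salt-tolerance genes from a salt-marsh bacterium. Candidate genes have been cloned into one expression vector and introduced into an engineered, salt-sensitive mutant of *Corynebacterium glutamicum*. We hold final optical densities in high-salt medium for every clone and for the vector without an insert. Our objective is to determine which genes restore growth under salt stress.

The primary analysis will first compare the empty-vector strain with plasmid-free and inactive-insert strains. A vector that promotes prophage lysis can depress the baseline, making inserts that disrupt this effect look protective. This behaviour is known for pBAD30 in *E. coli* GR536, and its relevance to our host is untested.

All strains will be read every six minutes in both high-salt and ordinary rich medium. We will examine linear curves for stalls or losses below an OD600 of about 0.25, which final densities can miss after regrowth. Collapse in both media would suggest a cause other than salt. Around any stall, we will count viable cells and spot tenfold dilutions of cleared supernatant on a sensitive indicator lawn. Titres will be calculated as plaques × fold dilution / millilitres spotted.

If empty vector alone is impaired, we will replace it with an inactive-insert control that matches plasmid-free growth and shows no early collapse. If it passes these checks, we will retain it. A gene will count as a hit only when it outperforms validated controls specifically at high salt.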